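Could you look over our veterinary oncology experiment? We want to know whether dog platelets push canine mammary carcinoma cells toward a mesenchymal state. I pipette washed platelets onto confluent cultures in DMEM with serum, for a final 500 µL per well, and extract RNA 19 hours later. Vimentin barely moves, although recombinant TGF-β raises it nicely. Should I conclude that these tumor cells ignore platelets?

Platelet-induced gene expression depends on the calcium in the medium as well as on the tumor cells. At DMEM's level, around 1.8 mM, washed platelets probably activate before they arrive, which can weaken their effect. Your TGF-β control would miss this because it involves no platelets.

Before drawing that conclusion, refresh the medium and add 0, 5, 7.5, 10, 12.5 or 17.5 µL of 100 mM EGTA per final 500 µL. This gives 0, 1, 1.5, 2, 2.5 and 3.5 mM. Follow at once with platelets at 2 × 10⁷/mL. Prepare matching series with buffer and with 20 ng/mL TGF-β, then rinse and extract at your usual time.

Look for a peak near 2 mM, roughly one EGTA per calcium ion. The useful range is tight, and the response can all but vanish beyond 3 mM. Keep the best platelet condition in which adhesion, resting vimentin and TGF-β induction remain normal.

This approach has little validation and may not carry over to dogs, so confirm any improvement over EGTA-free wells with another animal's platelets.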